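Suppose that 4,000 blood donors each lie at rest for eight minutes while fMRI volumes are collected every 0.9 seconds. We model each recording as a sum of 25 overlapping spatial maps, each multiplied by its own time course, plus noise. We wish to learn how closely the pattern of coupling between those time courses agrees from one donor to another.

Let a network contain independent, unit-variance signals u and v. Its single fitted time course in donor s is x = aₛu + bₛv. If another network shares v and has its own independent signal w, then y = cₛw + dₛv. Hence cov(x, y) = bₛdₛ, an edge that changes with each donor's mixing weights. Model v separately and condition on it, and that edge vanishes.

This is the likely, though unproven, reason that more modes give sparser, far more consistent connectivity even in short recordings. Stochastic PROFUMO supplies what the algebra requires, since it adds overlapping subcomponents while retaining broad networks.

Therefore fit 100 and 150 modes beside the 25. The argument fails if v's mode is empty, so count genuine modes in group and donor maps. Classic PROFUMO can prune to around 40, and the stochastic version alone guarantees no cure.

From each correlation matrix C, calculate P = (C + 0.01I)⁻¹ and zᵢⱼ = atanh(−Pᵢⱼ/√(PᵢᵢPⱼⱼ)). Correlate upper triangles across donors. Since shrinkage could also produce agreement, confirm it using time courses regressed without the group prior.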